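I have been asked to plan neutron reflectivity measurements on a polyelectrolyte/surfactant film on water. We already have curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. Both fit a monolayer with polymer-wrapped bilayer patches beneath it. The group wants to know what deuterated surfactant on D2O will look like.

Two agreeing contrasts cannot promise me a third, because patch coverage may depend on isotopic composition. Even coverage near 40% can become undetectable. I'll first simulate only the monolayer and its bound polymer, removing both the bilayer and the polymer beneath it, then step upward past the known coverage.

When fitting, I'll share chain, headgroup and bound-polymer parameters and the deeper thicknesses, but give each contrast its own bilayer and underlying polymer fractions, allowing zero. The effect isn't established for every mixture, so I'll keep that freedom only if it clearly beats sharing everything.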